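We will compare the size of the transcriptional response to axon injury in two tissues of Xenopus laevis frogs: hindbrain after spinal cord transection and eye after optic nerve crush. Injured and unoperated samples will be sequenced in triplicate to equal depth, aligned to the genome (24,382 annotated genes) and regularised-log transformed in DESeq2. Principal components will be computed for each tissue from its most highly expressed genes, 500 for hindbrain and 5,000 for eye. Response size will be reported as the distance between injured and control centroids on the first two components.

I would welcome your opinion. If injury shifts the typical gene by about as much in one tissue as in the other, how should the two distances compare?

The distance between two centroids is the square root of the summed squared differences over all genes included. Principal component analysis rotates those coordinates without dividing by their number. If injury shifts genes by a root-mean-square amount d on the regularised-log scale, the full distance across n genes is about d times the square root of n. When injury is a main source of variation, the first two components retain most of that distance.

The main risk is therefore the unequal gene count, which neither equal sequencing depth nor a shared genome cancels. For an illustrative shift of 0.3 per gene, 500 hindbrain genes give a distance of about 6.7, whereas 5,000 eye genes give about 21. The groups might look equally well separated on the two plots, because replicate scatter also grows with gene number, but the axis values would differ.

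A second risk is that the sets sample different kinds of genes. The top 500 are rich in housekeeping transcripts that may respond little, while the top 5,000 reach more regulated genes, and also less abundant ones whose differences the transformation shrinks more. The two components may also capture different shares of the injury effect in each tissue. These effects could move the ratio, but the eye's captured shift per gene would have to fall to about a third of the hindbrain's to restore equality, which is unlikely given similar responses.

The eye distance should thus be roughly three times the hindbrain distance, since the square root of ten is about 3.2, and it would falsely suggest a stronger response in the eye. The comparison should use the same number of genes, preferably one shared set well expressed in both tissues, or report the root-mean-square log fold change per gene with the contribution of replicate noise subtracted.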